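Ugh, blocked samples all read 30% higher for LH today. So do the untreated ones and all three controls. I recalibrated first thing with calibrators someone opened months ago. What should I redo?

Redo the calibration with fresh calibrators, then rerun everything measured on this morning's curve. The old ones have probably lost LH activity, which makes every sample read high. The blocking tubes aren't the cause, since untreated samples and controls moved equally.

1. Hold today's LH results and flag any already released.
2. Open an in-date calibrator set, check that the entered lot and values match, and recalibrate with the same reagent pack so you change only one thing.
3. Run all three controls. If they're back on target, you have your answer. Lower calibrator signals this morning than in the last good calibration, with unchanged control signals, would confirm it.
4. Once QC passes, rerun blocked and untreated samples side by side. Existing blocked aliquots are fine if they're within your storage limits, but otherwise treat new ones. Don't just divide by 1.3, because the error may vary along the curve.
5. Correct any released results. Runs from before the recalibration stand if their QC passed.

If the controls are still high, try a fresh reagent pack and recalibrate, then check the substrate or signal reagent and run the instrument's system check before calling service.

Discard the old calibrators, and write the opening and discard dates on the new set.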